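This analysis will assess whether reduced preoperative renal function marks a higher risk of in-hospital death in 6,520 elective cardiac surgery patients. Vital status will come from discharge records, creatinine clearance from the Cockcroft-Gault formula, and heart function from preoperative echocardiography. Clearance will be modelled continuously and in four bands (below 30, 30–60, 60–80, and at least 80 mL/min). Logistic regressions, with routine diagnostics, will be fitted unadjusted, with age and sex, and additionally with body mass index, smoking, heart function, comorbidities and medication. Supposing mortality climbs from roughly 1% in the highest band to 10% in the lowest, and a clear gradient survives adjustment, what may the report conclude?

Patients in the lowest and highest bands differ in more than filtration. Cockcroft-Gault is calculated from age, weight and sex as well as creatinine, so low clearance also selects older, lighter patients. Part of the crude tenfold difference will reflect that. However, the adjusted models include age, sex and body mass index, and any remaining effect of these would have to be very strong to produce a clear gradient alone.

The choice of formula could also matter, because its errors do not cancel across bands. It overestimates clearance in obesity, and low muscle mass can make poor kidneys look adequate. Another equation would move some patients into neighbouring bands and change the odds ratios, but the common equations all depend on the same creatinine value and rank patients broadly alike. Erasing this gradient would require far more extensive reordering. Frail patients misplaced into higher bands would, if anything, weaken it.

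The report may conclude that lower preoperative estimated creatinine clearance marks a graded increase in in-hospital mortality after elective cardiac surgery, independently of the measured covariates. It should present 1% and 10% as crude risks, alongside adjusted odds ratios and confidence intervals. The numerical thresholds apply to Cockcroft-Gault, and the association does not establish that improving clearance would prevent deaths.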